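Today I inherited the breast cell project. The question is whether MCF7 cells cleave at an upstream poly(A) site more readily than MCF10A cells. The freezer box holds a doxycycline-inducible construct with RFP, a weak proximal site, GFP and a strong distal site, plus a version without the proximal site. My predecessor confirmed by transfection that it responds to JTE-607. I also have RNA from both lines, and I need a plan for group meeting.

Most people would transfect both lines and read the colours two days later. If I did that and got similar ratios, I could not conclude that the lines were alike. Transient delivery can hide a real difference, and the JTE-607 response only shows that the construct detects inhibition within a line.

I need the reporter in the genome. I will put each construct between piggyBac repeats, supply rtTA and a selection marker, and co-transfect with transposase to make three independent pools per construct per line. After about two weeks of selection, I will confirm that an unselected culture given no transposase stays dark on induction. Then I will induce everything together and run flow at about 48 hours. For each pool, I will take median log2(RFP/GFP) among red cells and subtract its line's control. Higher means more proximal cleavage.

Using less plasmid is tempting, but the cause of the masking is unknown, so I cannot count on that. Integration itself has little testing behind it, so I will check the direction by RT-qPCR of several endogenous genes.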